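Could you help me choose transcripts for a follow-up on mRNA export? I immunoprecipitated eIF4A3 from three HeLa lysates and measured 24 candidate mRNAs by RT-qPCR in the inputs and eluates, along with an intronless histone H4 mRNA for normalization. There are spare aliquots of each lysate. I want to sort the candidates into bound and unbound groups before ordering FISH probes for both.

Hold the probe order until each candidate has its own background. Intronless RNAs, including histone messages, crosslink to eIF4A3 above control levels as a class. If H4 is threefold enriched, an equally enriched candidate scores 1 and lands in your unbound group.

1. Divide each spare lysate into input, eIF4A3 IP, and an IP with an equal amount of matched IgG.
2. Assay every candidate in all three. Treat H4 and another intronless mRNA as potentially weak binders, with no-RT controls.
3. Calculate percent input = 100 × f × 2^(Cq_input − Cq_IP), where f is input volume divided by lysate volume per IP.
4. Divide eIF4A3 recovery by IgG recovery for the same amplicon, and assess log ratios across lysates. Where IgG is unquantifiable, substitute the quantification limit and report a lower bound.
5. Rank bound candidates by percent input.

Reserve the unbound group for transcripts that sit near IgG and are unaffected by confirmed eIF4A3 depletion. Findings on intronless RNAs vary between labs, so H4 may prove negative, but give it that same test.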